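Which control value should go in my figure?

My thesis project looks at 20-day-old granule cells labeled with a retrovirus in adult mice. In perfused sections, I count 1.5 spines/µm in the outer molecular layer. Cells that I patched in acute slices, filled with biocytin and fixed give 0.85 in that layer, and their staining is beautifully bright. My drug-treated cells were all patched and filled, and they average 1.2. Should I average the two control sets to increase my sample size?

Use only the filled controls. Your treatment ratio is 1.2/0.85, or about 1.4. Averaging the two control means would give nearly 1.2 and erase the apparent effect, while using the perfused controls would reverse it.

The gap between your controls is plausible. Immature adult-born granule cells can come out about 45% lower after slicing, patching and filling. A provisional prediction is the perfused density × 0.56, which for you is 0.84. That multiplier has little evidence behind it, so use your own, 0.85/1.5, for future planning.

You may have read that slicing adds spines, but that applies to unpatched CA1 neurons and should not be extended to your cells. Low counts with bright staining point toward the preparation. Retraction of new spines is one possible cause, although it is unproven. To locate the deficit, count labeled, unpatched neighbors in your slices. A shortfall against perfused tissue implicates slicing or fixation, and a further shortfall in filled cells implicates patching or filling.

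If you later perfuse treated mice, analyze them separately and check whether their ratio to perfused controls is also near 1.4.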